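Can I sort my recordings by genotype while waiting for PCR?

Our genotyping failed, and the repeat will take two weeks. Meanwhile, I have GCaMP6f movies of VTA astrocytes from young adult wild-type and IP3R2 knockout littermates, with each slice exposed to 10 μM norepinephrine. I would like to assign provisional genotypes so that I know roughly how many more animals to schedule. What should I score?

Most people would label any responding mouse wild type, but most knockout VTA somata can respond too. Instead, plot (F − F0)/F0, with F0 fixed before the drug, and compare height, area and shape. Wild types may oscillate strongly while knockouts hold a plateau roughly a third as tall.

First confirm responses in known wild types. Your dose can recruit nearly every soma, yet labs differ inexplicably, and some preparations seem unresponsive even at 40 μM. Support for the knockout pattern is limited, so check every assignment against PCR before analyzing by genotype.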